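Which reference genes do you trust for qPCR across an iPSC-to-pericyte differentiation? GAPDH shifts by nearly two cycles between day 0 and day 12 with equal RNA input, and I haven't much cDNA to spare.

I'd start with TBP, RPLP0 and YWHAZ and normalise to the geometric mean of the best two or three, once you've checked them in your own differentiation. GAPDH often shifts as cells leave the highly glycolytic pluripotent state. I'd also avoid ACTB, because the cytoskeleton changes as cells become mesenchymal.

To validate them with little cDNA:

- Check any RNA-seq from your protocol, yours or published, and drop candidates that trend over time.
- Test only days 0 and 12 first, ideally from three differentiations, then confirm the winners at a middle time point.
- Dilute a small aliquot and run 10 µL duplicates with about 2 to 5 ng of RNA equivalent each. RPLP0 is abundant enough to need less.
- Keep genes whose mean Cq stays within about half a cycle across stages.

If all three move by about two cycles in the same direction as GAPDH, suspect RNA quantification, integrity or reverse transcription efficiency, and recheck the RNA with a fluorometric assay. If they drift independently, try EMC7, GUSB or PPIA and rank the full set with NormFinder.

For primer efficiency curves, use cDNA from spare iPSCs or another human line so that you spend none of your time course on them.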